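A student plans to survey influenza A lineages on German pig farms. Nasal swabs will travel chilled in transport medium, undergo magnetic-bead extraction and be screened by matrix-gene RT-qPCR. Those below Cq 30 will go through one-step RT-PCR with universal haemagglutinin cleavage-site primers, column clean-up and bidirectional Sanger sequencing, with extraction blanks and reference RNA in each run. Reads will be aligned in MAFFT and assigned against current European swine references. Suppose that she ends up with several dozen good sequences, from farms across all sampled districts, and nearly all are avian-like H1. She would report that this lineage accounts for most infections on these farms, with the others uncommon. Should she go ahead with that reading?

Let's follow a swab through the process and ask where one lineage could be favoured. Chilled medium and magnetic beads should treat all influenza A genomes much alike, and the matrix target is conserved enough for a reasonable screen. The Cq cutoff selects heavier shedders, but load depends so strongly on sampling time that this alone is unlikely to produce near-total dominance. Contamination could, although we would expect it to show up as positive blanks or identical sequences across unrelated farms.

The haemagglutinin primers are harder to dismiss, because they also decide which viruses we get to see. This gene is highly variable, and primers that cover many subtypes need not amplify every swine lineage equally. German pigs can carry avian-like H1, human-like H1, pandemic H1 and H3, each with its own history of drift. A mismatch near a primer's 3′ end could leave one lineage with little or no product despite a strong matrix signal. In a mixed infection, the better-matched virus could take over and give a clean Sanger trace. The reference RNA shows only that the reaction works on that reference.

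Column clean-up should not distinguish similarly sized products, and even a short fragment should separate these broad lineages. We can therefore probably trust the assignments. What we lack is the denominator. Several dozen sequences would be persuasive if they represented nearly every eligible swab, but much less so if half had failed. Coverage of all districts doesn't help, because the same primers were used everywhere.

I am fairly confident that the reading risks overstating avian-like H1, even though that lineage may truly be the commonest. Before reporting it, she should count how many swabs below Cq 30 yielded a sequence, then run lineage-specific RT-qPCR on the failures and a subset of the successes. Until then, she can say only that avian-like H1 dominated the samples she could sequence.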